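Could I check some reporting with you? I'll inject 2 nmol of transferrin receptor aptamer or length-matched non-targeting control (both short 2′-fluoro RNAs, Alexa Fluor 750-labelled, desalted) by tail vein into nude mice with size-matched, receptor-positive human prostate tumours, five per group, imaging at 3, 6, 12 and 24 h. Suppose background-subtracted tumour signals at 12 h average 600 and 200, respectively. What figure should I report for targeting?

Let's imagine that we report 600 divided by 200 and later learn that it wasn't targeting. Tumour size, probe length and background were all accounted for, so what could have slipped through?

One candidate is blood exposure. If the aptamer circulated longer, more could enter the tumour without binding, and tumour images alone would not tell us why. To explain the whole result, we would need roughly three times the exposure or residual blood signal. Yet both probes are short 2′-fluoro RNAs with the same length and dye, and essentially the same charge. Both should clear rapidly through the kidneys, with most gone from blood long before 12 hours. Sequence can affect stability and protein binding somewhat, but a difference that large is unlikely. Our 3, 6 and 24 hour images will also show whether the aptamer lingers throughout the animal or preferentially in the tumour.

Going back another step, we reach the syringe, where equal amounts of RNA need not contain equal fluorescence. However, the aptamer would have to be three times brighter per mole to create this result, which is unlikely with the same dye and preparation. A 20% mismatch would only move the ratio to roughly 2.5 or 3.6, and the stocks' dye-to-RNA absorbance ratios would reveal it. Traces of free dye left after desalting should have largely cleared by this time.

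We should report threefold higher tumour signal than the non-targeting control at 12 hours, giving the background-subtracted means of 600 and 200, five mice per group, and a confidence interval from the individual values. Shown alongside the time course, that is a fair targeting ratio, and receptor-mediated retention is its likeliest explanation.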